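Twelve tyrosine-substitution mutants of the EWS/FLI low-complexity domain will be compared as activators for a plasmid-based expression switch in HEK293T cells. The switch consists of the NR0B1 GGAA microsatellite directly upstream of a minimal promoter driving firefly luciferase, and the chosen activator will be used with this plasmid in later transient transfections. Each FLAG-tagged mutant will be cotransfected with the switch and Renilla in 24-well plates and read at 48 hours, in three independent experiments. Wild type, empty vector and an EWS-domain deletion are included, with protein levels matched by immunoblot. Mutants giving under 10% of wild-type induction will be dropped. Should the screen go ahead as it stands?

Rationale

The main question is whether an episomal reporter measures the property being selected. Tyrosines in the EWS domain support self-association and cofactor recruitment, including the remodelling that opens GGAA microsatellites in chromosomes. A transfected plasmid is incompletely chromatinised and places the repeats beside the promoter, so it could flatter mutants that would fail at a native enhancer. Here, however, the eventual application is this same plasmid in transient transfection. Activity on it is exactly the quantity required, and an integrated reporter would answer a less relevant question.

Abundance could also alter the ranking. Transfected cells may hold hundreds or thousands of nuclear plasmids, each with room for several activators, and strong expression can partly compensate for weakened self-association. Such compensation would equally be available in later use, while immunoblot matching prevents a poorly expressed mutant from being mistaken for an inactive one. Substitutions in the low-complexity domain leave both the FLAG epitope and the FLI DNA-binding domain intact, so detection should remain comparable.

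The cutoff needs adequate room above background. HEK293T cells lack endogenous EWS/FLI, and a long GGAA array upstream of a minimal promoter should give induction of tens of fold or more. At fiftyfold, the threshold would sit near fivefold, well clear of ordinary transfection scatter of perhaps 20 to 30%. Empty vector and the domain deletion will show the actual floor. A mutant lying near the threshold might be misclassified, but an activator with a tenth of wild-type strength is unlikely to be the eventual choice.

Renilla could shift if a strong activator competes for transcriptional machinery. Even a twofold shift is small against a tenfold rejection margin, and it would be visible in the raw counts already being collected. Three independent experiments are sufficient for differences of this size.

None of these effects is likely to discard a useful activator. The screen can proceed as designed, with good confidence that its results will carry over to the intended transfections.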